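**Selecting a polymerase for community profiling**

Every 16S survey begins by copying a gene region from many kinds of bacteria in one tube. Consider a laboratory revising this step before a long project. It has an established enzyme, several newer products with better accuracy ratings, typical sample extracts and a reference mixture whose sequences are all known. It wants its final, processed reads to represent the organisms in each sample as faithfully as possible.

Candidates should be compared on measured chimera formation. Chimeras arise when unfinished products prime on related templates, and their frequency can differ severalfold between enzymes of similar fidelity. Accuracy ratings concern only miscopied bases. Denoising corrects most of those, while many chimeras pass undetected into the results.

Amplify the reference mixture and typical extracts with the established enzyme and each candidate, at the planned cycle number and below it. Construct all two-parent chimeras of the references computationally. Count a mixture read as chimeric if it lies at least three bases nearer to one of them than to any single reference.

The chimera percentage equals 100 × chimeric reads / total reads.

Use the remaining reads to measure base errors before and after denoising, and determine what fraction of the chimeric reads the routine caller recognises. Select on chimeras, denoised errors and usable yield, minimise cycling, and establish a new quality baseline. Rankings may shift with amplicon, buffer, program or formulation, so repeat the comparison when these change.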